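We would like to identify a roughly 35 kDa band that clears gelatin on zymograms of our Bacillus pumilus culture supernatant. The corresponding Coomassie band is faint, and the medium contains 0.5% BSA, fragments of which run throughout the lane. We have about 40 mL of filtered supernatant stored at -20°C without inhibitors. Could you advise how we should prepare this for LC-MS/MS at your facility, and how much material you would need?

The best route is to enrich the protease and submit an excised gel band, because BSA fragments would probably dominate the current one. Aim for a clear colloidal Coomassie band, roughly 50 to 100 ng, although less often works. Your 40 mL should be enough.

Thaw it on ice, confirm activity, and concentrate half to about 0.5 mL on a 10 kDa centrifugal filter. Your enzyme is probably a subtilisin-like protease, and these are often basic, so exchange into 20 mM phosphate, pH 7, and try cation exchange. Most albumin should flow through. Elute with up to 0.5 M NaCl and check all fractions by zymography. If separation is poor, regrow without BSA, provided the activity persists.

Run the concentrated active fraction on a zymogram and a gelatin-free gel, both unheated and nonreduced. Treat the MS portion with 1 mM PMSF first to limit autolysis. Gelatin can shift migration, so choose the band whose intensity follows activity across fractions.

Wearing gloves, cut that band, the slices either side and a blank piece into separate tubes. Send them chilled for tryptic digestion, with both gel images and your strain's genome if available, so the search can cover its proteins alongside bovine contaminants.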